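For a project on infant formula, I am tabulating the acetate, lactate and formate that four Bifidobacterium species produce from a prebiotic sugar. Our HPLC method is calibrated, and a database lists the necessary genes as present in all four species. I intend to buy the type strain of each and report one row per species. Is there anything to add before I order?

Check the individual strains, because species listings can conceal broken genes. In Gardnerella vaginalis, type strain ATCC 14018 has a premature stop in pyruvate formate-lyase and gives no detectable formate, although UPII 315-A and related species secrete it and another anaerobe consumes it. Your candidates may or may not have comparable losses.

Align their genes for all three products against other genomes of their species, looking for stops, frameshifts and truncations. Then confirm secretion in blank-corrected triplicates after about 48 anaerobic hours. Favor a type strain only once it passes both checks.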